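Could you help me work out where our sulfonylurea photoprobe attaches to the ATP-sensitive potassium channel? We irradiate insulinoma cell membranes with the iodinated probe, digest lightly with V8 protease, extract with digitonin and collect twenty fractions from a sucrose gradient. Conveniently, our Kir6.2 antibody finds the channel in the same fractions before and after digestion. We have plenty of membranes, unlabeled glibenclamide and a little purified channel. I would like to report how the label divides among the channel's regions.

Most people would pool the antibody-positive fractions and divide up the counts in that lane. That works only if the cut channel keeps all its labeled pieces in detergent. A heavily labeled domain could detach and remain near the top while the rest shifts by a fraction or less. Your antibody would still report a normal peak, and the retained regions would get too much credit. Support for this possibility is limited, so the plan below tests it.

Start with three parallel gradients, carrying labeled undigested membranes, a labeled digest, and a digest labeled in excess glibenclamide. Put all twenty fractions and the pellet from each on gels, then stain and expose them.

Spend most of your effort identifying the bands that glibenclamide weakens, wherever they appear. Use N-terminal sequencing or mass spectrometry. Other proteins can bind your probe competably and travel alongside free channel fragments, so neither depth nor competition tells you whose band it is.

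Next, calculate two separate quantities. For labeling per unit protein, take label divided by stain where the fragment sediments, and subtract the same ratio from the glibenclamide sample. For the shares you want, divide each band's competable counts by the proportion of its fraction loaded, add these over the gradient for each fragment, and divide by the total for all channel fragments. If detached regions held half the label, for example, a retained region's apparent 60% would really be 30%.

Check that total against the undigested channel. Then label and digest your purified channel and run it without any gradient. A labeled band present there and missing from the peak points to a detached piece, with the caution that purification can affect both labeling and cutting.

Finally, align labeled and unlabeled fragments, keeping precursors with their products. Unlabeled overlaps narrow the candidates, although gel-based endpoints are rough. Present the shares as photoincorporation, because they establish neither affinity nor the number of sites.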